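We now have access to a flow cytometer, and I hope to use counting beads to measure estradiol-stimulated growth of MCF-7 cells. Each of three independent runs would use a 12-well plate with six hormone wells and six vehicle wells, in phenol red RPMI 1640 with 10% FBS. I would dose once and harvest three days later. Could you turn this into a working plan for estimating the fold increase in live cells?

MCF-7 counts from unchanged, serum-containing medium reflect both your treatment and something the cells release, which raises baseline growth and reduces the extra response to estradiol. A cytometer will count that narrowed difference faithfully, however many events you collect. The main change I would make is to replace all the medium and treatment every day.

1. Seed about 10,000 cells/mL, using the same volume in each well, and leave the plate for one day.
2. Remove the medium completely. Add fresh medium containing about 1.1 nM estradiol or the same amount of vehicle.
3. Repeat the complete change at 24 and 48 hours in all twelve wells. Do not substitute a daily spike of hormone or a larger dose, because neither helps while the old medium remains.
4. At 72 hours, harvest each well into a single-cell suspension. Add a viability dye and a known number of beads to the whole sample.
5. Calculate live cells per well as live-cell events divided by bead events, multiplied by the number of beads added.
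6. Within each run, divide the estradiol mean by the vehicle mean. Expect the changes to slow vehicle growth, which is why both groups need the same schedule.

With your original schedule, a ratio near one would tempt you to conclude that background estrogen had already saturated the cells. That conclusion is unsafe, since they can respond in the same serum when it is renewed daily. Background estrogen may still contribute, and replacement is not known to match the large response seen in stripped serum without phenol red.

For your question, keep the ordinary serum, carry out all three runs with complete daily changes, and report the three ratios and their mean with the feeding schedule stated.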